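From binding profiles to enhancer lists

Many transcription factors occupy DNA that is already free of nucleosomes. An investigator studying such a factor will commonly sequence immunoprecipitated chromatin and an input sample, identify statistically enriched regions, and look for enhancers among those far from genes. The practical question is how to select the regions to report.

Statistical significance does not ensure validation. For ETS1 in shallowly sequenced Jurkat samples, about a quarter of peaks below a 1% false discovery rate lie outside primary T cell DNase sites. Nearly all are distal, and most fail ChIP-qPCR. With other factors, cells or depths, check for this risk before filtering. Assay about ten distal peaks outside an accessibility map and ten score-matched distal peaks inside it by qPCR in two fresh ChIPs. Where success follows score in both groups, tighten the cutoff. Where only inside peaks succeed, report just those overlapping the map.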